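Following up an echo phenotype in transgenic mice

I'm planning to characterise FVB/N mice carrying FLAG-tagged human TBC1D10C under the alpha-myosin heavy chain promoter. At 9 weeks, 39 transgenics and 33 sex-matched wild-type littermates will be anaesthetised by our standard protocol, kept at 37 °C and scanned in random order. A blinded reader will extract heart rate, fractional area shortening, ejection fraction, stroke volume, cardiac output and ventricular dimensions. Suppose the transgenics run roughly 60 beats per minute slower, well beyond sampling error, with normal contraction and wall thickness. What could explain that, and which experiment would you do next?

The alpha-myosin heavy chain promoter drives expression in cardiomyocytes, including the atria, and can be active in pacemaker tissue. Heart rate is set by the sinoatrial node, through currents such as the HCN4 funny current and through rhythmic calcium release, with autonomic nerves adjusting the pace. A cardiac transgene can therefore change rate while leaving ventricular contraction intact.

The likeliest explanation is that TBC1D10C slows the sinus node, either by lowering its intrinsic firing rate or by altering its response to sympathetic or vagal input. The protein inhibits calcineurin and Ras signalling and has Rab GAP activity, so changes in channel expression or trafficking are reasonable candidates. Normal contraction and wall thickness argue against cardiomyopathy as the cause. Longer filling may raise stroke volume slightly and help preserve cardiac output.

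Could the transgenics simply be more sensitive to the anaesthetic? Both groups get the same protocol and temperature, and a heart-restricted transgene is unlikely to alter drug clearance or depth of anaesthesia. Greater general cardiac depression would also tend to reduce fractional area shortening, which is normal. A selective interaction at the node is possible, but less likely than a difference that was already there. I would expect slower rates in awake mice too, though not necessarily by exactly 60 beats per minute.

I would next implant ECG telemeters in roughly eight mice per genotype, allow one to two weeks for recovery, and record heart rate and activity for 48 hours. This gives the conscious rate and distinguishes sinus slowing from conduction block. Then give atropine and propranolol, separately and together. A gap that persists under combined blockade points to slower intrinsic pacemaking, which you can pursue in isolated right atria or nodal cells. A gap that closes points to altered autonomic input or the node's response to it.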